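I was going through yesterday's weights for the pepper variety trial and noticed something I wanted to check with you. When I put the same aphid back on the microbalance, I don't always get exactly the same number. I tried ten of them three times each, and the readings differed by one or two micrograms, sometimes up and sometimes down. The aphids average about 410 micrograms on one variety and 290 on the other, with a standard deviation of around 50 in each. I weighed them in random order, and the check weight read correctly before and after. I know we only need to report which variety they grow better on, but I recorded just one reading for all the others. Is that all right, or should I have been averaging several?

Yes, one reading per aphid is all right, and there is no need to reweigh anything. A microgram or two in either direction is ordinary scatter for a microbalance with a live insect on the pan.

Your varieties differ by about 120 micrograms, and aphids within a variety vary with a standard deviation of about 50. Independent sources of variation add as squares, so even a weighing error of 2 micrograms contributes only 4 to a variance of 2,500, which is less than 0.2 percent. Averaging three readings would make no visible difference. Your random order protects against drift favoring one variety, and the check weight shows that the balance held its calibration.

Go ahead with the analysis, using the first reading for the ten you repeated so that every aphid is treated alike. If several aphids came from the same plant, average them and count the plant as the replicate. Report each variety's mean, standard deviation and sample size, along with the difference and its 95 percent confidence interval, which a Welch's t test will give you. The aphids were about 40 percent heavier on the first variety.

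Keep those repeat readings, because they give you a useful line for the methods: repeated weighings of ten aphids agreed to within 2 micrograms.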